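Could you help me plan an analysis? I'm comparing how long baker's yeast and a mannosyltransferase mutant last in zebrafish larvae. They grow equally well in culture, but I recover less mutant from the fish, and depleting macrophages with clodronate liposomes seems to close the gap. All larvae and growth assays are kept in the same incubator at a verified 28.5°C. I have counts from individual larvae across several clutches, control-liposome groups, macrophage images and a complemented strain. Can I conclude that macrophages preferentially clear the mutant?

Each count reflects the cells delivered, plus their growth, minus those that died or were cleared. A treatment can therefore close a gap by reducing clearance or by improving the mutant's growth conditions.

The second route matters in mice, which approach 38°C nightly and can cool by about 1°C on cyclophosphamide. A mutant checked only at 37°C might fail in normal mice and recover in cooled ones. Your larvae, however, take their temperature from the water, and every group shares the 28.5°C at which you tested growth. Depletion cannot cool them, so go ahead with the usual analysis.

1. Confirm from your images that clodronate removed macrophages throughout the sampling period, and check that the larvae otherwise remained healthy.

2. Check that starting doses were comparable among strains, since unequal delivery would create a gap of its own.

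3. Convert each larva's count to log10. State the detection limit, and handle larvae with no colonies consistently rather than dropping them.

4. Within each liposome group, calculate the deficit as mean log10 parent burden minus mean log10 mutant burden.

5. Fit a model with strain, treatment and their interaction, including clutch as a block. Report the control deficit minus the clodronate deficit, with its confidence interval. This shows whether depletion helps the mutant more than it helps the parent.

6. Check that the complemented strain behaves like the parent, which ties the effect to the deleted gene.

If the deficit clearly shrinks and those controls hold, you can conclude that macrophages contribute to preferential control of the mutant. Any remaining gap could reflect surviving macrophages, other defenses or a growth disadvantage in tissue. You do not need an additional temperature series or a warmed group to support that conclusion.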